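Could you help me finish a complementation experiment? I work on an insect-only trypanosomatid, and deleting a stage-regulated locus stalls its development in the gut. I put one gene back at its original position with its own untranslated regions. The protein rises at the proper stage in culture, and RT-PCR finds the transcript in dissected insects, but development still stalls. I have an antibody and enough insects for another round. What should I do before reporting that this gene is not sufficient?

Spend that round measuring protein in gut-derived cells, because even a native-site construct can pass both your checks without making detectable protein there. Run wild type, deletion, your add-back and an intact whole-locus add-back together. Immunostain when expression normally occurs, including before development diverges if possible, with cultured add-back cells alongside. Take background from gut-derived deletion cells and compare morphologically matched stages. Claim insufficiency only if the whole locus rescues and your line expresses comparably. If the expressing stage lacks protein, suspect the construct. If that stage never appears, absence could be cause or consequence. Either kind of absence leaves sufficiency unresolved.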